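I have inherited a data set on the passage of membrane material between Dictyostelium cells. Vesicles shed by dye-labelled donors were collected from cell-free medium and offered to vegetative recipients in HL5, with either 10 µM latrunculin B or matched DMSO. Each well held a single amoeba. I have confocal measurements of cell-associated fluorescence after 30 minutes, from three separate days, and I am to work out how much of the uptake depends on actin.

These signals build up as vesicles stick to an amoeba or are swallowed by it. Engulfment needs actin assembly, so fluorescence under latrunculin should mostly represent surface binding, autofluorescence and any uptake that the drug spares.

Could the treatment also open a route? It can when Dictyostelium cells have neighbours, because latrunculin B promotes nanotubes between them. If I needed a mixed culture without such connections, I would choose 50 µM cytochalasin D. Here each recipient was alone in its well and received only cell-free material. There was no second cell for a tube to reach, so the existing control suits the question.

I will subtract the local image background from each cell, average the cells within each treatment and day, and take the DMSO mean minus the latrunculin mean. That gives me three daily differences, which I will plot with their average and spread. After confirming from the images that the treated cells stayed intact, I will report the result as latrunculin-sensitive vesicle uptake.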